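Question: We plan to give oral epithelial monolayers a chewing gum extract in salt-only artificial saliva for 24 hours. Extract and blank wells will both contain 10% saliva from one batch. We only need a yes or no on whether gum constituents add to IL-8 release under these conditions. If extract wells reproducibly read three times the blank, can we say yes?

Best answer: Your only reference is itself something done to the cells. When such a reference pushes the readout the same way as the treatment, it can use up the available response and make a real effect vanish.

Your blank may well be active. Salt-only saliva at 5–20% can raise IL-8 in these monolayers by up to roughly 15-fold without reducing viability. A negative result would therefore be hard to interpret, as would a claim about effect size in resting cells.

You, however, are supposing a positive result and asking only whether there is an increase in this vehicle. Both groups get identical saliva, so whatever it contributes, the excess depends on the gum. Run the comparison as planned and, if it comes out that way, report that the extract raises IL-8 above its matched 10% saliva blank.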